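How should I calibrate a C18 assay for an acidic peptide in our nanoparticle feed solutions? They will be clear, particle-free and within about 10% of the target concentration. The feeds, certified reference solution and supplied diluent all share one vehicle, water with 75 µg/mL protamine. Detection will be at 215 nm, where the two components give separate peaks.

Whenever standards and unknowns pass over a large surface, ask whether it could keep different shares of each, or hand material from a strong sample to a weak one. Nicotine from heated tobacco, for instance, can reach an analyser low and late, probably after soaking into deposits along the way.

With acidic peptides, the trouble arises chiefly when protamine is scarce. Standards in plain water can leave peptide behind for the next injection, making samples that contain protamine read high. Your reference and diluent, however, already contain the same protamine as your feeds, at a level that can suppress this. With similar peptide concentrations too, all the vials should behave alike.

Use ordinary external calibration. Prepare at least four levels in duplicate in the supplied diluent, closely bracketing your target. Fit area against concentration, and inject the feeds as they are.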